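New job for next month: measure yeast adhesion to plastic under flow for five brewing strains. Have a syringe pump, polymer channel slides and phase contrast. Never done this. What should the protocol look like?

I'd let the cells settle, then measure the fraction remaining as you increase the flow.

1. Grow all strains to early stationary phase in the same wort or YPD.
2. Wash and resuspend at about 5 million cells/mL in acetate buffer, pH 4.5, with 1 mM calcium chloride.
3. Load uncoated channels without bubbles and leave for 30 minutes.
4. Photograph five marked fields along the centreline.
5. Apply 0.1, 0.5, 1, 2 and 5 Pa for two minutes each, rephotographing after each step. Use the manufacturer's shear conversion, and check your syringe's capacity.
6. Compare percentage retention across three independent cultures per strain.

Pilot two strains to set the range. If flocs spoil counting, disperse them with EDTA and wash before loading. To measure initial attachment instead, count cells sticking under steady, slow flow.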